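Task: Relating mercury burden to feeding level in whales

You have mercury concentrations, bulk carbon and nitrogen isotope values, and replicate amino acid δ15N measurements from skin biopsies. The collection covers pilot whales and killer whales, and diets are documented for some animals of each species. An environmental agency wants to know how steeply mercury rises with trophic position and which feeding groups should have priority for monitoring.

Likely difficulty: The mercury slope depends on the trophic positions (TP) beneath it. The customary glutamic acid–phenylalanine equation overstates enrichment per step in whales and can place a top predator among the grazers. Proline yields believable positions in Norwegian killer whale skin, but agreement in other labs is patchy. It can put species in the wrong order, so a pooled slope could even have the wrong sign.

Procedure:

1. Find the peak size below which replicates diverge, and reject smaller peaks.

2. Compute TP = 1 + (Pro − Phe − 3.1)/4.5 from each animal's proline and phenylalanine δ15N.

3. Before fitting anything, validate each species and population using skin from animals of known diet. The target is one plus mean prey TP, weighted by dietary share. Where estimates are far off, report no slope from them.

4. Attach an uncertainty of SD = √[sPro² + sPhe² + 1.7² + (2.2 × (TP − 1))²]/4.5, using the analytical standard deviations for sPro and sPhe. This is around 1.5 levels at TP 4, much of it common to animals of one population and tissue.

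5. Examine baselines by regressing summed phenylalanine and lysine on bulk δ13C and δ15N. Tight relationships point to baseline differences. Loose ones in co-occurring whales suggest that diet itself has raised phenylalanine.

6. Fit log mercury against TP separately for each population, using skin only and a single enrichment factor. Repeat with 5.5‰ replacing 4.5‰ to show the slope's sensitivity, noting that 5.5‰ was fitted retrospectively to fish-eaters.

7. Define monitoring groups by clustering untransformed Ala, Asp, Glu, Gly, Leu, Lys, Phe, Pro and Ser values with Euclidean distance and complete linkage. Name the groups from members with known diets. Neither TP nor skin threonine reliably reveals occasional mammal meals.

Reporting: Tell the agency that slopes and groups are provisional. Skin covers only the past few months, so a seasonal seal hunter may resemble a fish-eater.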